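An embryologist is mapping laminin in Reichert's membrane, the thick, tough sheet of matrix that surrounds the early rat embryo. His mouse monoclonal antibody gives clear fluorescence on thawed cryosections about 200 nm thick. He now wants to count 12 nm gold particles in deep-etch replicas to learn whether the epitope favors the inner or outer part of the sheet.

The telling detail is that the epitope lies inside densely cross-linked matrix. A fluorescent signal requires only that ordinary antibodies get in. A gold signal requires that an antibody-coated metal sphere reach the primary too, and that larger object is probably hindered even in a thin section. Bright staining can therefore accompany an almost empty replica.

It follows that buried primaries are best sought with plain IgG. Several such molecules can bind each primary, and each presents further sites that gold may reach more easily. He should therefore block with IgG-free BSA, without goat serum, and apply three layers, washing after each:

1. The mouse primary binds laminin.
2. Unconjugated goat anti-mouse IgG, adsorbed against rat IgG, forms a bridge.
3. Gold anti-goat IgG marks the bridge.

One more antibody costs up to roughly 10–15 nm in position, which is small beside this sheet's thickness. The benefit is not established for every protein, so he should compare particles per length of membrane with a two-layer section, and titrate the bridge against no-primary and no-bridge controls.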